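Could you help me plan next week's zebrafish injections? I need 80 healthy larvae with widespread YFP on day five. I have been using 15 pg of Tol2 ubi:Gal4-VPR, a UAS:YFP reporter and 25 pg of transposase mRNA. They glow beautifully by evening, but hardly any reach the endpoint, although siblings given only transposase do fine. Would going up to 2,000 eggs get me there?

Expressed ubiquitously through Tol2, VPR is far more toxic to zebrafish when fused to Gal4's DNA-binding domain than to QF's. At your dose, expect almost no survivors even from 2,000 eggs, and those few probably express little driver.

Switch to ubi:QF-VPR with QUAS:YFP, which most embryos tolerate. Thresholds are uncertain, so try 1, 3, 7.5 and 15 pg with transposase, checking health and brightness through day five. Then inject 80 divided by the healthy, YFP-positive fraction, plus spares. If you need Gal4, test inducible expression or much lower doses.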